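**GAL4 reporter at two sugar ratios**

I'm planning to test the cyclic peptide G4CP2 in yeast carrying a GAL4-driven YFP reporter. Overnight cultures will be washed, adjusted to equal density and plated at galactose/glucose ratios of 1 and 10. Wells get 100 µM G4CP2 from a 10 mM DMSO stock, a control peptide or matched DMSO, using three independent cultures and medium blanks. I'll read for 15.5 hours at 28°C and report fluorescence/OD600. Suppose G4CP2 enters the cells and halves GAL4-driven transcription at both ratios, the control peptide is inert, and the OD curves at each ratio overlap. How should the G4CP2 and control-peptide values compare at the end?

The G4CP2 wells should end at roughly half the fluorescence/OD600 of the control-peptide wells at both sugar ratios. The control peptide should match the DMSO wells.

YFP is fairly stable, so the amount per cell reflects how quickly it is made and how quickly growth dilutes it. Halving transcription roughly halves production, and with the same growth, each cell ends up with about half as much. Over 15.5 hours the yeast will go through several doublings, so YFP carried over from an uninduced overnight culture, or made before the peptide gets in, should contribute little.

A peptide at 100 µM might make you wonder about toxicity, since slower growth changes both the dilution of YFP and the OD you divide by. For that to explain the difference, the treated cultures would have to grow differently, and your OD curves overlap at each ratio. The cultures therefore have matching densities and growth histories, and should use up glucose on much the same schedule. The 1% DMSO delivered with the peptide is matched in the controls as well. The lower value thus reflects lower reporter expression.

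Absolute values should be higher at a galactose/glucose ratio of 10 than at 1, because galactose relieves Gal80 inhibition of GAL4 while glucose represses the system. That changes the size of the signal being halved, so the absolute gap between the peptides will be larger at 10, while the proportional drop stays about the same. Medium blanks leave the cells' own autofluorescence in the reading, which can put the measured fraction a little above one half where induction is weak.

Subtract the blanks from both fluorescence and OD, then divide the G4CP2 value by the control-peptide value within each culture and sugar ratio. The three cultures should average near 0.5 in both conditions.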